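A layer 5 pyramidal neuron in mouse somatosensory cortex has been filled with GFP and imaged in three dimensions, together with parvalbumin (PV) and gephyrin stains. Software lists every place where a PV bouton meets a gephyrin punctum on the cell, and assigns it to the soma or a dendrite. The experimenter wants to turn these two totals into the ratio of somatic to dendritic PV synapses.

A synapse enters the list only if its marker is detected. Let S and D be the true counts, and s and d the fractions missed. With false positives removed, the expected totals are S(1 − s) and D(1 − d), so:

observed ratio = (S/D) × (1 − s)/(1 − d).

The losses cancel only when s equals d. For gephyrin, s is roughly a fifth to a third and d about a tenth, leaving the ratio about 10–25% low. Imaging more cells leaves that factor unchanged.

The first remedy is to remove gephyrin from the definition. Require a PV bouton that contains synapsin and apposes a GABA-A receptor α1 punctum on the cell's surface.

The second is to measure s and d for this new rule, since its completeness is unknown. In each compartment, identify synapses independently, ideally by electron microscopy, and find the fraction missed. Estimate false positives, F, by shifting the receptor channel. Then S = (somatic count − somatic F)/(1 − s), and likewise for D. Use your own rates, because the rough values above rest on few mice.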